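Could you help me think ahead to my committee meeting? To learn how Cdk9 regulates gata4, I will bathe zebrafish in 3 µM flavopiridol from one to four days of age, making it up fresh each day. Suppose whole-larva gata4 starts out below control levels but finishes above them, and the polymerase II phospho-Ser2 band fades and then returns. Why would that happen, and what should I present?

That pattern does occur with this treatment. Phosphorylation is normal again by four days of age, and gata4 crosses from reduced to elevated. The reason is unsettled. Cdk9 protein rises, which fits feedback, but that rise is not a general response to inhibitors. Older larvae might instead take up less drug or eliminate it faster.

Plan on matched RNA and protein samples a few hours after the first dose and on the last day, with vehicle siblings for each. Check that your reference transcript withstands treatment, and probe total polymerase if possible. Also give previously untreated older larvae a brief exposure, to learn whether the dose works at their age.

Seeing the band return will document recovery without explaining it, so present the final sample as a response to prolonged exposure, with no mechanism attached. For direction, offer the first sample with reduced phospho-Ser2 as your working answer. Because flavopiridol has other kinase targets, propose a knockdown, with measured Cdk9 loss, as your next experiment.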